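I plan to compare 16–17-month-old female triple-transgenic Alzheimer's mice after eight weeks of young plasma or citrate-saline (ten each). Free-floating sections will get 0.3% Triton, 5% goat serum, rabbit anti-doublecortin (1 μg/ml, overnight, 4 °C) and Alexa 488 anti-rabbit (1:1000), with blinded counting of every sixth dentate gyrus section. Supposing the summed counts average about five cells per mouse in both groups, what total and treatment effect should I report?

Let's start with what we actually count, which is green fluorescence in the shape of a cell. These mice will be 18–19 months old at collection, and both age and this genotype sharply reduce neurogenesis. A handful of doublecortin cells across a series is therefore about what we should expect.

Could failed staining be hiding many more? The permeabilisation, antibody concentration and secondary are all conventional, and outright failure would give us no convincing cells. A few bright cells with processes in the subgranular zone would argue against it. Partial loss is possible, but we need not invoke it to explain this count, and a young mouse section stained alongside would check sensitivity.

Now suppose there were no immature neurons at all. Would we still count five? Old brain contains lipofuscin, which fluoresces in the green channel, and only a few mistakes would supply our whole total. However, lipofuscin is granular and glows in several channels, whereas doublecortin fills the cytoplasm and extends into processes. Requiring that morphology around a nucleus, with no matching red signal, should make false counts minor.

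So we multiply five by six and report roughly 30 doublecortin-positive cells per mouse in each group, stating whether that covers one or both hemispheres and giving the raw counts. We report no detectable effect of young plasma, with a confidence interval. Counting noise alone gives roughly one raw cell of standard error on the group difference, so a large restoration is unlikely, while a modest increase could be missed.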